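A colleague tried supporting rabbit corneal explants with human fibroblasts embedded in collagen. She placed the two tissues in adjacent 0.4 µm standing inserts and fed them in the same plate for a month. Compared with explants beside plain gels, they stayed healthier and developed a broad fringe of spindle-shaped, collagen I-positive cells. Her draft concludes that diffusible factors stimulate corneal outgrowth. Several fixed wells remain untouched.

The draft needs evidence that the fringe is rabbit tissue. Fibroblasts from a collagen gel can turn up in an adjacent insert by about three weeks and surround a specimen that remains healthy. They would have the same shape and collagen staining as corneal outgrowth. Plain gels cannot settle this, because they remove both the secretions and the potential migrants. Such crossover rests on qualitative microscopy, and other labs have had mixed results, so she should find out whether it happened here.

The decisive step is to stain the explants and their fringes with a human-specific marker, confirming that it labels the source gel and leaves unexposed rabbit cornea negative. Before lifting or rinsing anything, she should photograph it in place. Nuclear staining of the well floor and both sides of each membrane will help locate stray cells.

She should then state what fraction of wells show crossover and calculate outgrowth with and without them. Reproducing the fringe with filtered conditioned medium would support her explanation, although failure would not disprove it. For now, she can report improvement in co-culture, with contact not excluded.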